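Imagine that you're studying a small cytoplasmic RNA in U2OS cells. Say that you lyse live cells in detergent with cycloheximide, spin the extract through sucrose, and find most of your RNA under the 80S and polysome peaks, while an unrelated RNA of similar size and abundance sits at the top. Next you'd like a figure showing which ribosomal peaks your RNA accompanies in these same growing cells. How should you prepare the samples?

Prepare them exactly as before. Some of you will want to reach for formaldehyde, so let's recall when it earns its place. A small noncoding RNA can associate with ribosomes in human cells and still turn up as one light peak on a native gradient. Faced with that pattern, you would try increasing fixation, as far as 2%, to see whether your RNA moved down among the subunits and polysomes.

Now, where is our RNA? It's already with the ribosomes, in an extract from cells that never saw a fixative. The comigration that cross-linking is meant to recover is right there in front of us.

And think about what fixing would cost you. The absorbance peaks would widen, just when you want to say which peak the RNA follows. You would also have to ask whether you had tied innocent neighbors to the ribosome.

So keep the native gradient. Collect your fractions, measure the RNA in each, and express it as a percentage of the total recovered. Plot that beneath the absorbance trace, and report comigration with monosomes and polysomes.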